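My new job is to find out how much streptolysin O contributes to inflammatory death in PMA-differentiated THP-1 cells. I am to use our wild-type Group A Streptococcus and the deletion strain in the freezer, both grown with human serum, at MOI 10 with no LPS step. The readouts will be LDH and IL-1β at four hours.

What would similar readings mean? I couldn't call the protein irrelevant. These cells take in considerably more of one known streptolysin O mutant than of its parent, and opsonization pushes that higher while pulling its low IL-1β up near wild type. Perhaps the extra bacteria compensate, but serum might equally change signalling. I also can't assume that our mutant, or LDH, follows that pattern.

So I need each strain with and without serum, plus wells for counting. After 30 minutes of infection and an hour in penicillin and gentamicin, I'll wash four times, lyse in 0.025% Triton and plate. I'll plate again at four hours. Dying cells can detach or admit antibiotic, so I'll also stain bacteria in different colours before and after permeabilization.

If loads differ, all four groups get cytochalasin D or vehicle, with staining to confirm the block. I'll consider uptake a contributor only for a readout that falls. Until then, even a deficit without serum leaves the protein's share unsettled.

I'll seed enough cells for the four-group layout on Monday.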